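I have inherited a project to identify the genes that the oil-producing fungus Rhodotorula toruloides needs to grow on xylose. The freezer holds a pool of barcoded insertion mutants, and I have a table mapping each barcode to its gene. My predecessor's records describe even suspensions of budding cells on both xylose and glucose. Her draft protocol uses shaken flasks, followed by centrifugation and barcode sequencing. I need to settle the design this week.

The usual approach is to shake the pool and sequence the biomass, and its weakness appears when that biomass is mycelium. Replicate fitness scores can then correlate at only about 0.1. The suspected reason, still unproven, is that hyphae grow and fuse without remixing, allowing chance differences among germlings to dominate. With a sporulating mold, I would use agar, harvest new conidia, and include a matched medium to filter out sporulation defects, hoping for about 0.6.

However, these records describe even suspensions of budding cells on both sugars. Daughters separate and mix throughout growth, so a pellet fairly samples the competing lineages. I will keep the flasks and proceed as follows.

1. I'll revive the pool in rich broth, using enough cells to preserve its diversity, and then wash them.
2. I'll freeze a starting sample and divide the rest among three xylose and three glucose flasks, using the same minimal medium with 1% sugar.
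3. I'll grow the cultures for a similar number of doublings, pellet them, extract DNA, and sequence the barcodes.
4. I'll keep insertions within the central 90% of coding regions, requiring three reads per barcode and twenty per gene across the compared samples combined.
5. I'll score each barcode as log2(final fraction of reads / reference fraction of reads) and take the mean for each gene.
6. I'll call a xylose-specific defect where fitness is below −1.5 and fitness divided by its estimated standard error is below −3, against both the starting sample and glucose.

As with any screen, I'll inspect replicate correlations and check that known xylose pathway mutants decline. Genes backed by several insertions will go first into individual growth tests, and genes without enough reads will be listed as unscored. My predecessor's design suits this organism, so I can book the shaker.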